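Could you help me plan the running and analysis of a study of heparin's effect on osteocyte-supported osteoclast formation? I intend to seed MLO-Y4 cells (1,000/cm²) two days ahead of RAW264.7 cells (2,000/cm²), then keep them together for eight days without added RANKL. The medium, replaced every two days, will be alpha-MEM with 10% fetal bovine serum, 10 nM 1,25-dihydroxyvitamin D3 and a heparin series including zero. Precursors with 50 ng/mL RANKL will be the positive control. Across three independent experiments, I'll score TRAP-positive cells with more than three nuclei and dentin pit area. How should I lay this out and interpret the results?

My readouts respond to precursor fusion and mineral resorption, whatever drives them, so I first ask what I'd see if the osteocytes contributed nothing. Could vitamin D alone produce osteoclasts? It promotes their formation mainly by raising RANKL in supporting cells, and RAW264.7 cells lack a meaningful supply of their own. I'd expect some TRAP staining and occasional fused cells, but essentially no pits, far short of mimicking a working coculture. MLO-Y4 cells may stain too, but shouldn't pass the nuclear threshold.

I also wonder where heparin acts. It can bind osteoprotegerin, but it can also affect precursors directly, plausibly enough to matter when assigning a mechanism.

I'd therefore keep the design, running the coculture heparin series on plastic for counts and on dentin for pits, with heparin and vitamin D renewed at each change. Alongside, I'd put precursors alone in vitamin D medium and extend the heparin series to the RANKL control. I'd compare each dose with its own experiment's zero, using the three experiments as replicates. Coculture signal above the precursor background indicates osteocyte support. A heparin effect confined to coculture points towards osteocyte signalling, whereas a parallel effect with RANKL suggests action on precursors or RANKL itself. Pit area changing without counts suggests altered resorptive activity.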